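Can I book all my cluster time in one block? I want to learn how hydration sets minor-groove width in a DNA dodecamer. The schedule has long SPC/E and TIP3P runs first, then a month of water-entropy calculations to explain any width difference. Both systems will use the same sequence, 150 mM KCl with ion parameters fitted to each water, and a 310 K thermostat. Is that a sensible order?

Best answer: Groove width depends strongly on sequence, but using one sequence removes that concern. What affects your schedule is that an expensive explanation is booked for one variable, while another changes alongside it. If that second variable drives the result, the follow-up can still yield persuasive correlations, since a changed structure rearranges its surroundings whatever changed it.

Your second variable is the ion model. Cations visit DNA's grooves and phosphates, so different parameters could shift the width, and you might spend a month describing water that is merely responding.

There is a precedent in A-RNA duplexes. Their greater inclination in SPC/E than in TIP3P comes mainly from the accompanying K⁺ parameters, which put more ions on the phosphates and in the major groove. Even that evidence is narrow. For DNA groove width it justifies a suspicion, without predicting a direction or size.

I would book two blocks with a decision between them. In the first, run all four pairings of water and ion set, with equal boxes and ion numbers, and enough replicates to measure the spread. The crossed pairings are just controls. Measure width away from the ends, and count cations in each groove and at phosphates, taking cutoffs from your own distance distributions. The shared 150 mM won't tell you those occupancies. If width and binding follow the ion set, redirect the second block towards ions. Commit it to water entropy if a clear width difference survives with ion parameters held constant.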